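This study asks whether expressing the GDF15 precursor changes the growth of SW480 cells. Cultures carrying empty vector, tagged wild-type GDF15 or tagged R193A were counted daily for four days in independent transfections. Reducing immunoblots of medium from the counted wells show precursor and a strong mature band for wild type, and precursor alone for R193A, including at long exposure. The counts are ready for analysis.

The usual analysis treats a cleavage-site mutant as a precursor-only condition, which fails when the host cuts the protein somewhere else. R193A still yields mature-sized GDF15 in Caco-2, for example, so validation borrowed from another line is insufficient. Lysate blots are also insufficient, because they show mainly precursor even for wild type.

Here, the blots come from the medium of the very SW480 cultures being counted. The wild-type lane shows that mature protein is detectable, and the mutant lane shows none. The usual analysis will therefore proceed without further mutants or inhibitors.

1. For each culture, we will regress the natural logarithm of cell number on time during exponential growth and take the slope as the growth rate.
2. We will average technical wells, keeping independent transfections as the replicates.
3. We will model growth rate by construct, with experiment as a blocking factor.
4. We will report R193A minus vector as the primary contrast and R193A minus wild type as the secondary contrast, each with a 95% confidence interval.

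The primary contrast will be interpreted as the effect of precursor expression in SW480.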